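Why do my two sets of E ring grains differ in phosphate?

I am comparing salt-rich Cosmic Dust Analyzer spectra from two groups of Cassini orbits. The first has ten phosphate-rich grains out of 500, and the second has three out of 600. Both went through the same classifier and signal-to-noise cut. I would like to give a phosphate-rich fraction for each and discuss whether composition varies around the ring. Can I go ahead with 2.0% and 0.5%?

Check how the recordings were triggered first, because a different mix of modes could produce different percentages from identical grains.

A spectrum triggered by the impact charge includes the early lines. One triggered by Na⁺ reaching the multiplier lacks that line and everything lighter. Your classifier can still recognize chloride- and carbonate-rich grains from their clusters, but phosphate-rich grains have no such backup and apparently get left out of the salt-rich class. A noise cut does nothing about this. When about a third of the class is impact-triggered, expect the raw phosphate share to be roughly a third of what it should be.

Start by assigning every spectrum a mode, using its metadata or the presence of the early lines, including Na⁺ at 23 u. For each orbit group, tabulate subtype against mode and calculate the impact-triggered share f.

Next, ask whether phosphate favors that mode. If all k phosphate spectra in a group are impact-triggered, the chance probability is f^k. If only most are, sum the binomial tail. Your group of three can say little by itself.

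If the association is strong, drop the ion-triggered spectra from the top and bottom of both fractions. For each group, calculate p = k/N from what remains. The usual error is √[p(1−p)/N], but your counts call for exact binomial intervals. Compare these restricted fractions before claiming any variation. Any carbonate-to-phosphate ratio also needs a fresh count of impact-triggered carbonates.

Keep 2.0% and 0.5% in the paper as conservative low estimates, and say which conclusions depend on the correction.

Bear in mind that the mechanism is inferred from very few grains. To test it, remove everything up to and including Na⁺ from your impact-triggered spectra and classify them again. Then search ion-triggered spectra outside the class for 125, 165 and 187 u. The restriction also assumes equal impact-triggering odds across subtypes, and it exaggerates phosphate if those grains have better odds.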